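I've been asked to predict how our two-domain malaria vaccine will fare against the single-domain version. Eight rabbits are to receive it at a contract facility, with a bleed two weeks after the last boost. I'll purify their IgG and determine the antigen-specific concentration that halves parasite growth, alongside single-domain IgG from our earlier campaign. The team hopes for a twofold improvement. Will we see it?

I notice that the entire reference comes from one earlier occasion. Resampling within an occasion can't reveal how much depends on the occasion itself, so the intervals come out too narrow. It reminds me of matching neural network layers to brain regions, where the best layer holds across listeners yet changes with the scoring metric, a dependence that adding listeners is unlikely to cure.

Adding rabbits to my new group would be similarly unhelpful, since there would still be one cohort per vaccine. We might see twofold with no real improvement, or see nothing despite one. I can't predict which.

What's known, from admittedly few animals, is that potency per microgram of specific IgG can move two- to threefold between rabbit cohorts on the same vaccine. The cause is unknown, and running old samples alongside doesn't cancel it. I'll ask the facility to randomize one batch among both vaccines and negative controls, repeating the original single-domain regimen. Only those groups will enter the EC50 ratio. I'll rerun the archived samples individually, looking first for drift from their recorded values, and then for a cohort or lot gap from the fresh single-domain group.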